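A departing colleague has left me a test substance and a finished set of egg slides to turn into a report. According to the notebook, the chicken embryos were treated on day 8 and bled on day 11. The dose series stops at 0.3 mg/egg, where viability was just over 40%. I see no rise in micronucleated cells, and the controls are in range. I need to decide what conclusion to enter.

I can't enter a negative yet. Deaths stopped the series short of 1 mg/egg, possibly before chromosome damage could show. I need to dose once on day 9 and bleed on day 11 as before. Waiting might buy me two to ten times the dose, which only helps if I use it. So I'll range-find past 3 mg/egg, solubility permitting, then run at least three levels up to the new limit. Dosing on three successive days has no proven edge. Precedents for day 9 are few, so I'll check that tolerance really improves.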